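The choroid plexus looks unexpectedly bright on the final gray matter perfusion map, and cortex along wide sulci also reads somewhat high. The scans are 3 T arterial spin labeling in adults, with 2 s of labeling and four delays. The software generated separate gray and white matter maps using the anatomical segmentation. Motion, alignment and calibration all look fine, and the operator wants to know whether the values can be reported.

**Likely cause:** The software assumes cerebrospinal fluid (CSF) carries no label. It does carry some, even at standard delays, and assigning that signal to gray matter adds about a tenth in cortex and nearly a third in the plexus.

**Fix:** Make three compartments your default. Put gray matter, white matter and CSF fractions on the perfusion grid, with the plexus classed as gray matter. Remove the arterial component estimated from a Buxton-plus-artery fit. For each delay, regress the difference signal on all three fractions, without an intercept, in 5×5 windows. Quantify perfusion from the gray matter coefficients across delays.

**Confirmation:** Compare otherwise identical runs with and without CSF. Values should drop near ventricles and sulci but barely move in voxels over 90% gray matter. Do check, because the gain in accuracy is established only in simple simulations.

**Caution:** Do not report the CSF coefficient as blood–CSF exchange, because arteries still contaminate it. An early peak that fades quickly gives them away, as real fluid signal builds slowly.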